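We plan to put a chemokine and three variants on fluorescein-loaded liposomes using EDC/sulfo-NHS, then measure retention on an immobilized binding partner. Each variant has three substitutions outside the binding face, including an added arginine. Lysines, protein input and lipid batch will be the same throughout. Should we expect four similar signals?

You'll be observing conjugates, and an appendage can interfere with binding even when the binding site is intact. A dye on an exposed linker can greatly weaken an inhibitor of the enzyme BACE1, possibly through its shape and charge. Your appendage is a whole liposome, so equally good binders could look weak or dead, suggesting a distant effect on folding that doesn't exist.

Don't rely on similar signals, then. Substitutions at residues other than lysine can eliminate the signal after this coupling, probably by changing how much protein attaches and how it sits. Arginine may matter especially, though evidence is thin. Biotinylate all four at the same terminal Avi-tag, clear of the binding face, and load them equally on streptavidin liposomes. If you can't retag, verify any drop with uncoupled protein by surface plasmon resonance.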